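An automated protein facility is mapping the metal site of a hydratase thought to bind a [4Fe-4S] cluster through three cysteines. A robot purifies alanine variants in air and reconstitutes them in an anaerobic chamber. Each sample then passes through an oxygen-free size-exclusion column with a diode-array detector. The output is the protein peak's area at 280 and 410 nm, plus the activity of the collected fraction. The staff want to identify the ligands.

By the Beer-Lambert law, the 410 nm area scales roughly with protein amount times cluster occupancy, while the 280 nm area mainly tracks protein. Their ratio, R, cancels loading, so Q = R(variant)/R(wild type) approximates relative occupancy.

Occupancy depends on sample history. After purification, it reflects how well the site acquired and retained a cluster in cells and air. After reconstitution, it probably reflects whether the site can fill when iron and sulfide are abundant. A two-cysteine remnant can do poorly at the first task and well at the second. Q can therefore approach one, with around two-thirds of the activity, despite a missing ligand.

It follows that each protein needs two injections, one immediately after purification with matched air exposure and one after identical reconstitution. Low Q that recovers indicates a weakened site. Removing further ligands should defeat refilling, so include all doubles and the triple, and use the reconstituted triple to estimate background.

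Few proteins underpin this expectation. Check for progressive activity loss, verify folding, and confirm cluster type by EPR and iron and sulfide analysis.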